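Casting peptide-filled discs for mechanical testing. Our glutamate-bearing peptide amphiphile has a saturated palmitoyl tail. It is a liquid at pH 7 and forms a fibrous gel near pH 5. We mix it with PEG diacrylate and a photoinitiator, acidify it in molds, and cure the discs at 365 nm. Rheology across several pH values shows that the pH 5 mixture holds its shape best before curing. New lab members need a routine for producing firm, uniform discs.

Acidify and cure as usual. Gelling a peptide by suppressing its charge becomes a concern when its fibers contain diacetylenes, whose polymerization appears to require a precise packing geometry. In those systems, a neutral liquid can react better than a firm acid gel. A palmitoyl tail contains no diacetylene. Here the light drives radical cross-linking of dissolved PEG diacrylate, which needs no alignment of the peptide, so choosing the pH by gel quality is sound.

1. Dissolve the amphiphile near pH 7. Its charge helps it disperse, which prevents lumps from becoming weak spots.
2. Mix in the PEG diacrylate and photoinitiator under subdued light. Blending is easiest while everything is liquid, and dim light prevents early curing.
3. Add freshly dissolved glucono-delta-lactone, using an amount shown in a spare portion to reach pH 5. It hydrolyzes gradually, so the mixture acidifies evenly.
4. Fill the molds promptly to equal depth, remove bubbles, and cover them. Equal depth keeps light exposure comparable, while the cover limits drying and the entry of oxygen, which inhibits radical curing.
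5. Wait until the pH and modulus of a spare sample level off. This gives every disc a similar fiber network before the PEG locks it in place.
6. Irradiate at a fixed distance from the lamp. Set the duration by finding when a test disc's storage modulus stops rising, because lamp output and initiator concentration affect the time needed.
7. Measure replicate discs at a strain within their linear range, along with a peptide-free PEG disc cured at the same pH. The comparison shows what adding the peptide contributes.
8. Soak the discs in their intended buffer and measure again. Swelling and recharging of the glutamates can change stiffness, so the value under working conditions is the one to report.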